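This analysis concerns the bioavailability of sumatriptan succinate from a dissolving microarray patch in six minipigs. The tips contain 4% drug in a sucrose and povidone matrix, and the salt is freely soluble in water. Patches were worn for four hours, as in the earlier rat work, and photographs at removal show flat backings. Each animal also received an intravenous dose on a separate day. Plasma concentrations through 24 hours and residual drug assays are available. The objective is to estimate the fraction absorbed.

**Suitability of the design.** A wear time borrowed from rats can fail when tips consist mostly of poorly soluble drug. Such tips may need days to separate in living minipig skin and can be withdrawn with the backing. Here, a little soluble salt sits in a soluble matrix, and the flat backings show that the tips had gone. The four-hour application will therefore be analyzed as it stands, with no additional wear periods.

**Primary analysis.** The area under each plasma curve (AUC) will be calculated by the linear-up, log-down trapezoidal rule. It will be extended to infinity by adding the last quantifiable concentration divided by the terminal rate constant. For each animal, F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose).

**Reporting.** We will list individual values and their geometric mean with a 95% confidence interval, flagging profiles with more than 20% extrapolated area. Load minus residual will serve as an upper bound on delivery. Falling concentrations after removal are expected, because this product is not meant to form a depot.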